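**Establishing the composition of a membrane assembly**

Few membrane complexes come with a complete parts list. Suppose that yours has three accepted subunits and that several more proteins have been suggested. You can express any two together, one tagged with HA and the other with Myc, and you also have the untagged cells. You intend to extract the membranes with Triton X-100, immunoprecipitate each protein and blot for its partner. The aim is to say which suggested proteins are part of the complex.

Most people begin by demanding that each protein pull down the other. In the ER membrane protein complex (EMC) of insect-stage *Trypanosoma brucei*, however, real subunits often co-precipitate in only one direction. If your complex does likewise, that demand will eliminate members. Results differ between laboratories, so calibrate on your accepted subunits, leading with native gels, which separate intact complexes.

1. Solubilize crude membranes gently. For the trypanosome EMC, 1.5% digitonin and 4–12% gels work. Run untagged cells for each antibody and ignore shared bands, since anti-HA alone can produce a complex-like band.

2. Divide one extract between a native blot and immunoprecipitations of accepted subunits in both directions. Load 1% of the input, 3–10% of the eluate to verify capture, and the rest to detect the partner. Include a precipitation without tagged bait, and blot for an unrelated protein.

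3. If accepted subunits migrate together but precipitate one way, drop the reciprocity requirement. If they precipitate both ways, send one-way candidates to step 5. If even mild detergent destroys the complex, native gels cannot determine membership.

4. Run candidates beside the bait. When a band is absent, titrate the detergent down before retagging or rejecting anything. Human complex IV retains NDUFA4 at 0.08% dodecyl maltoside or less, but can shed it at higher concentrations while otherwise remaining assembled.

5. For doubtful candidates, remove an accepted subunit and run native and denaturing blots. Loss of the candidate's native band while its protein persists supports membership. Reduced abundance is weak evidence because non-subunits also decline, and an unchanged band excludes nothing because some subunits are unnecessary for assembly.

Accept a cleanly controlled two-way interaction as usual. Regard co-migration alone as provisional, and call co-precipitation alone association only after the titration. Assign membership to proteins that reproducibly co-migrate and specifically co-precipitate in either direction.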